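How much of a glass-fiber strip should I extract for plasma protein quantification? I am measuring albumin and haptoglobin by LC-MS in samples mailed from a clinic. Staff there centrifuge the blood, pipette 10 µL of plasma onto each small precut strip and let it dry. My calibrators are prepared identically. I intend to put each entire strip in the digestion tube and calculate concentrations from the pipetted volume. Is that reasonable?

Extract the entire strip and use the 10 µL volume, as you intended. Trimming matters when whole blood separates along glass fiber and you infer volume from a cut area. In that case, the band next to the red cells yields disproportionately much protein and inflates the estimate.

Your plasma was separated in a centrifuge, so there is no red-cell boundary. You also digest the complete measured aliquot, wherever its proteins settled. Cutting anything away would only lose sample. Read the concentrations from your matching calibrators with your normal quality controls.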